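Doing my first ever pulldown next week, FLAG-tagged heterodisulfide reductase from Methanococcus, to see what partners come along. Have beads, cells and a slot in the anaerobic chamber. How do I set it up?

I'd do a small, gentle pulldown with FLAG peptide elution, alongside an identical untagged culture to show what simply sticks to the beads. Move plastics and degassed buffers into the chamber two days early, wash the beads there in anoxic buffer, and bring a cold block.

Resuspend about 0.5 g of anaerobically harvested cells in 2 mL of 50 mM HEPES pH 7.5, 150 mM NaCl, 5 mM MgCl2 and 10% glycerol, with DNase and EDTA-free protease inhibitors. Skip dithionite and DTT, which can damage the antibody. Methanococcus breaks easily, so sonicate briefly, or freeze and thaw if there is no sonicator inside. Spin at 16,000 g for 15 minutes.

Rotate the supernatant with 40 µL of settled beads for an hour, cold. Wash four times quickly with 1 mL of buffer, moving to a fresh tube for the last wash. Elute twice for 20 minutes with 100 µL of 150 µg/mL 3xFLAG peptide. The eluate can then meet air unless you want activity.

Check input, flow-through and eluate by anti-FLAG blot and silver stain, then send three biological replicates with controls for mass spectrometry, mentioning the peptide. The other Hdr subunits are your positive control, and Vhu hydrogenase, formate dehydrogenase and formylmethanofuran dehydrogenase are likely partners. If only Hdr appears, try 75 mM salt and fewer washes. If an expected partner is still missing, run half a lysate in air for comparison, accepting some cofactor damage. Chamber hydrogen can reduce a complex through its hydrogenase and might loosen a contact, though that is only a possibility for Hdr.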